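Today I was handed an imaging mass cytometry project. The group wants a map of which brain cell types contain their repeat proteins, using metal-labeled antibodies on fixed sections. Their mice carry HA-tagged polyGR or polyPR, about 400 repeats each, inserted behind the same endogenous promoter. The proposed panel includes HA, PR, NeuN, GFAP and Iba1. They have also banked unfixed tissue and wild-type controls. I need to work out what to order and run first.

Four hundred PR repeats behind an endogenous promoter is the detail that worries me. Such a protein can go unseen by both tag and repeat antibodies while its polyGR counterpart stains well. Metal labels still depend on antibodies binding fixed tissue, so both channels could be blank together. Nuclear staining of short, overexpressed polyPR gives me no reassurance.

I'll establish expression before ordering conjugates. For RNA, I'll run RT-qPCR from an upstream exon junction into HA and calculate 2^(−ΔΔCt), referencing a housekeeping gene and then polyGR. For protein, I'll homogenize unfixed brain in RIPA with 2% SDS, sonicate, and collect the supernatant after 20 minutes at 13,000g at room temperature. That goes into sensitive sandwich immunoassays for both repeats, controlled with wild type and the opposite line.

The evidence is thin and comes from conventional staining, so I'll pilot both antibodies, including polyGR sections and known polyPR aggregates if available. If lysate is positive but the channels match wild type, I'll report expressed polyPR of unknown distribution. I cannot borrow the polyGR map, because a shared promoter only suggests shared cell types.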